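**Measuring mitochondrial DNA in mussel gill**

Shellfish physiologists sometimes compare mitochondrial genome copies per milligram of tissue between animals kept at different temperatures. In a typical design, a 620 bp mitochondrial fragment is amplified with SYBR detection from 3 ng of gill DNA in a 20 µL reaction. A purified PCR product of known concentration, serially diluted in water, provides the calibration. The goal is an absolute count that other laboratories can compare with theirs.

Supplement the entire master mix with non-target DNA at about 0.05 ng/µL final, which is 1 µL of a 1 ng/µL stock per reaction. Use a carrier lacking primer sites, and give it to calibrators, tissue samples and blanks alike.

Without it, the calibrator wells are nearly empty of DNA. A long fragment may be copied less efficiently there than in gill extracts, so reading straight from the calibration line can exaggerate the count severalfold, however good that line looks.

Judge the match from single amplification curves. Take unsubtracted fluorescence, estimate each baseline with a program such as LinRegPCR, and find the slope of log10 fluorescence over four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. Calibrators and samples should agree and lie between 70% and 110%.

The effect is known from one laboratory's microbial and soil work, so verify it for animal tissue and your reagents. Test 0, 0.025, 0.05 and 0.1 ng/µL, retain the least that equalizes efficiencies, and check that blanks and melt peaks are unaffected.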